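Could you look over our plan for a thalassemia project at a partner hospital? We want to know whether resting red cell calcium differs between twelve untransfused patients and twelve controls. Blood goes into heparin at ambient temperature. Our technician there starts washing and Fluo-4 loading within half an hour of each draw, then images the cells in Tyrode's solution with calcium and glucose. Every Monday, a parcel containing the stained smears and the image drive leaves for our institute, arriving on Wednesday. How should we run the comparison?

Your collection plan is suitable, and you can keep the heparin tubes.

A two-day journey matters when living blood makes it before the calcium measurement. Red cells left warm in heparin or EDTA run short of fuel and become leaky, so they read too high in calcium-containing buffer. Shipping at 4°C in citrate-phosphate-dextrose-adenine (CPDA) is the preferred precaution in that case. Your technician starts within half an hour, however, and the measurements are complete before the parcel leaves. Changing anticoagulant would offer little, because all three give similar resting signals in fresh cells.

I would run the comparison this way.

1. Book patients and controls on the same days, and alternate which group is drawn first.
2. Fill the heparin tubes properly, record the collection time and continue processing each one promptly.
3. Wash and load in your Tyrode's solution, holding dye concentration, cell density, temperature and loading time constant.
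4. Follow the signal over time at the outset, and choose one equilibration time on the plateau for all later samples.
5. Keep illumination, exposure and gain fixed. Note any hemolysis, since fragile cells that burst will be missing from the images.
6. Analyze coded files, subtract background and calculate a median intensity for each person. Compare those values between groups, treating the person as the replicate.
7. Report relative fluorescence, because Fluo-4 intensity alone does not give a calcium concentration.

You would need to revisit the handling only if you later moved the imaging to your institute. Support for chilled CPDA is limited, and experience differs between laboratories, so you would then check it by reading the same patient and control blood fresh and after the expected delay. The present design needs no such transport check, and you can begin enrolling.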